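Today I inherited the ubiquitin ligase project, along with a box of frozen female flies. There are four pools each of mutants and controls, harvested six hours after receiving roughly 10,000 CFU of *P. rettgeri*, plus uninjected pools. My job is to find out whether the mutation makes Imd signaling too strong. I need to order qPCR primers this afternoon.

These RNA levels arise from Imd and Toll firing together, and the stimulus determines which genes depend on which pathway. Here *Defensin* uses both, which could mask my ligase if it represses only Relish-driven transcription. Diptericins could miss a lost inhibitor altogether, perhaps because they have already peaked.

I'll therefore order *Attacin D* primers and compare infected mutants with infected controls. That gene needs only Imd here and can go higher. Since labs disagree on this, I'll make sure it detects the excess in derepressed *pirk* flies before believing a negative.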